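A hasty reader of cytometer data might decide that Candida yeast lacking the enzyme Cht3 are far fewer and brighter than they really are. In rich broth, these cells fail to cut the wall between mother and daughter. Each cluster crosses the laser as one event, carrying several cells' fluorescence.

A hasty reader of a sequence assembly might decide that a clone of environmental DNA holds one vector and one insert. It can hold two of each. Short reads collapse the identical vector copies, and unrelated genes get credited to a single stretch of DNA.

The mechanisms differ, but each turns several units into one and assigns it everything they contain.

**Exercise**

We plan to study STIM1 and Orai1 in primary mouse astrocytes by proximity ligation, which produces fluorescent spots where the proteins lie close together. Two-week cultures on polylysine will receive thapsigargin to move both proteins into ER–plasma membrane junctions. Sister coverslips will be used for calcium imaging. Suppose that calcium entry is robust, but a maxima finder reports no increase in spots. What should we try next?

**Solution**

Molecules are converging on small sites, and a detector that can't separate them will count sites instead of occupants. Protein pairs match the yeast cells or vector copies, and a spot matches the event or assembled clone. Recruitment could go unrecorded, inviting the false conclusion that calcium enters without increased association.

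In SH-SY5Y cells, these spots can expand at a constant count, possibly by merging. Findings differ between labs for untested reasons, so astrocytes need their own check.

Yeast can be grown apart and clones reread at greater length, but here the practical course is to measure what each object holds. Replace maxima detection, which discards size, with Fiji's Analyze Particles. Use one threshold from single-antibody controls, with no watershed, circularity filter or tight upper size limit. Compare count, mean area and integrated intensity between identically amplified stimulated and resting cells. Select the most reproducible measure before further experiments, and check that it tracks calcium entry.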